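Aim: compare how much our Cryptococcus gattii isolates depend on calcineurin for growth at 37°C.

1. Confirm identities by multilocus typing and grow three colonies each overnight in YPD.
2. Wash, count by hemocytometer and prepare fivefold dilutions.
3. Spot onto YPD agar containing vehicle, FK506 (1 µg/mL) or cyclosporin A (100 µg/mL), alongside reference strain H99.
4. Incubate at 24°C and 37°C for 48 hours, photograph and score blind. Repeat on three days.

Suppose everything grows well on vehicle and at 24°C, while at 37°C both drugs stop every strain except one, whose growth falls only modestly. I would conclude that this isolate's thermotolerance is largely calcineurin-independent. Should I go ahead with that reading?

The observation is growth in the presence of two inhibitors, so I need to ask how much calcineurin activity remains inside that isolate. General temperature sensitivity and nonspecific toxicity are covered by the vehicle and 24°C plates. Inactive drug is unlikely because H99 and the other isolates stop growing. Counted dilutions also make a heavy inoculum or a few resistant mutants unlikely explanations for growth throughout the series.

Using both drugs helps, since FK506 acts through FKBP12 and cyclosporin A through cyclophilin A. Losing one binding protein would not defeat both. However, both are large, hydrophobic compounds that must accumulate inside the cell, so poor entry or strong efflux could weaken them together.

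The doses are roughly 1 µM FK506 and 80 µM cyclosporin A, far above their nanomolar binding affinities, and a small spot will hardly exhaust the plate. But external excess does not guarantee internal saturation. Inhibition depends on influx outpacing export and on enough drug-bound immunophilin forming to occupy the calcineurin present. If, for illustration, growth needs a tenth of normal activity, 95% inhibition would stop one strain while 80% inhibition would only slow another that depends on the enzyme just as completely. The modest decline fits that explanation as well as it fits independence. Raising the doses would not settle it, because cyclosporin is already limited by solubility and the immunophilins may themselves be limiting.

I would not adopt that reading yet, and would describe the isolate as less sensitive to calcineurin inhibitors at 37°C. My one addition is to delete CNA1 in that isolate, with a complemented control, and repeat the temperature comparison. Good growth of the deletion at 37°C would support independence, whereas failure would point to incomplete drug inhibition. I am confident that the plates alone risk confusing these two explanations.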